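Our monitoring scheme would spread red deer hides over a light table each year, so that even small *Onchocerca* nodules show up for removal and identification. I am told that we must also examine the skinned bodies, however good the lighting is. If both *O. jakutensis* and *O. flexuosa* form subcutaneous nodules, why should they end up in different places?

Most likely they sit at different depths. Follow a nodule on its way to your table.

First, "subcutaneous" covers the loose tissue between the skin and the muscle fascia. Skinning tears through that tissue, so whatever lies above the tear leaves with the hide and whatever lies below stays put.

Second, the species do separate in red deer. *O. jakutensis* nodules go with the hide, and *O. flexuosa* nodules remain on the carcass, mostly in the back-muscle fascia. This has been witnessed directly rather than measured by counting each side.

Third, for either species:

nodules seen = nodules present × fraction leaving with the hide × fraction of those detected.

Better lighting raises only the last term. When the middle term is small, a well-infected deer reads like an uninfected one, and repeating the survey annually repeats the ambiguity.

The remedy follows: collect from both sides of the tear. Keep the light table for the hides, add a search of every carcass's fascia from shoulder blades to sacrum and over the thighs, and report each year's species from the combined identifications.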